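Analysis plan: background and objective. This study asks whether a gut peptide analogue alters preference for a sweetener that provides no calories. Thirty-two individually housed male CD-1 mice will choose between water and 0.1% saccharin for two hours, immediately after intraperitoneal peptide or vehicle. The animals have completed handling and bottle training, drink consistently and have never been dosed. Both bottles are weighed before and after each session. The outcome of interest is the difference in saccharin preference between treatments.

Daily vehicle injections should precede peptide testing, with water intake deciding when testing begins. An unfamiliar injection can increase water drinking in handled mice, depressing preference without reducing sweetener intake. Support for this is limited and concerns sucrose in C57BL/6 males, so our first vehicle sessions will check whether it applies here.

All volumes will be corrected for empty-cage drip, and preference will equal 100 × saccharin / (saccharin + water). Three or four uninjected sessions will set reference ranges. Vehicle will then be injected immediately before sessions on consecutive days until dosing, because the response may persist on an alternate-day schedule. We will budget two weeks.

Our provisional readiness criterion is three successive injected sessions with water and preference inside the reference ranges. Stable saccharin or total intake will not qualify. The final vehicle sessions will supply the baseline.

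Changes in each volume, followed by preference, will be compared between concurrent peptide and vehicle groups. Increased water in both will trigger further habituation and retesting. Lower preference with unchanged saccharin intake will not be reported as reduced reward.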